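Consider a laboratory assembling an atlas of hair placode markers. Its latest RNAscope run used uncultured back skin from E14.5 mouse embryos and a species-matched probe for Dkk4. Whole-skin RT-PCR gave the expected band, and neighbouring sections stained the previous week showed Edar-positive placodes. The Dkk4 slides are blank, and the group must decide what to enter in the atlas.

Entering "below detection" would record a probable technical failure as biology. A blank is expected for DKK4 in uncultured human fetal skin, where the transcript appears to be extremely scarce and the probe needs validating on explants stimulated with WNT3A and RSPO2. These sections, however, come from mouse embryos, whose placodes express Dkk4 abundantly. No induction experiment is needed, and ordinary troubleshooting applies. Check the probe, pretreatment and detection reagents, then repeat the run with positive and negative control probes and Edar alongside. Expect strong placode staining once the fault is corrected.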